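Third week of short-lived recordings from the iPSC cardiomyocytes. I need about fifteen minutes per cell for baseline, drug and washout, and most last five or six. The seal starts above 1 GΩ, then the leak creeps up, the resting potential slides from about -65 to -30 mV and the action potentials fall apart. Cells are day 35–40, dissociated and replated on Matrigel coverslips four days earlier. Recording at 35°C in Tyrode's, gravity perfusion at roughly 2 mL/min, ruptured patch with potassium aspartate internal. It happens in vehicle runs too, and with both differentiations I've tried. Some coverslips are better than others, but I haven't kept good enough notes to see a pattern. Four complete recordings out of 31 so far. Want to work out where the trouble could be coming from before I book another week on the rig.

My best bet is a mechanically failing seal, from drift, flow or contraction at 35°C. Rising leak would explain the depolarisation, and the vehicle runs argue against the drug.

1. Check movement first. Park a pipette beside a cell for fifteen minutes with heat and flow on, including a solution switch. If it shifts, secure the tubing and coverslip, allow longer warm-up and try 1 mL/min. Watch for heater bubbles, and prewarm the Tyrode's to prevent them.
2. Dialysis comes next. Try a fresh internal with 5 mM MgATP, at pH 7.2 and about 10 mOsm below the bath, using 3 to 4 MΩ pipettes. Swelling suggests an osmotic mismatch.
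3. Incomplete recovery could explain the coverslip differences. Compare day four with days seven to ten after replating, choose firmly attached, gently beating cells, and replace coverslips after 30 to 45 minutes.

Before booking a week, spend a day holding three or four cells each with your usual settings, at room temperature with flow, and at room temperature without it. Improvement on cooling implicates heat or contraction, improvement without flow implicates perfusion, and no change points to the internal or cells. Log coverslip, time in bath and time to failure.

If nothing stands out, use perforated patch with about 200 µg/mL amphotericin B, which often lasts long enough for your protocol.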